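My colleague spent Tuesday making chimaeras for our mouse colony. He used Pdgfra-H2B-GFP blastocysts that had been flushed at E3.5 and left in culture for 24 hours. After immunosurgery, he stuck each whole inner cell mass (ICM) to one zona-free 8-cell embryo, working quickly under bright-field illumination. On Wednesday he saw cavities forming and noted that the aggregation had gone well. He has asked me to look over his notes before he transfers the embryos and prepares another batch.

The notes omit the most important detail, which is the side of the ICM that touched the host. It should be the primitive endoderm (PE). Working in bright field, he probably attached some ICMs by their epiblast. Their outward PE will remain where trophectoderm should form, and an ICM this old cannot supply the missing trophectoderm. Those embryos can form cavities and even implant, yet will not be expected to reach term.

He should examine the present batch under fluorescence and withhold any embryo with GFP on its exterior.

Next time, he should keep the partners separate in M2 with 300 µg/ml phytohaemagglutinin, roll the ICM under fluorescence until the green layer points at the blastomeres, and then push them together. After an M2 rinse, each pair goes into KSOM under oil for a second look at its orientation. Oviduct transfer into day-one pseudopregnant females follows about 24 hours later.

This advice rests on limited evidence, so I would also stain a few embryos for CDX2 at 48 hours to verify complete trophectoderm coverage.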